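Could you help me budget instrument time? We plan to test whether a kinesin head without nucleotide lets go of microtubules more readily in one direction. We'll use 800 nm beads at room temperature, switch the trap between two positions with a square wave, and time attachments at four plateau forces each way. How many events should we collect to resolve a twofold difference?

Before settling on a number, look at how each event starts. The load arrives almost instantly, but you will file the lifetime under its final value alone. That assumes a bond keeps no trace of how it was loaded. If an abrupt onset changes the way it breaks, every event carries the bias, and a larger sample only narrows the error bars around it.

Your square wave supplies such an onset. With an isolated dynein stalk and binding domain, jumps speed forward release and create an asymmetry that slow ramps don't show, possibly because of the loading spike. For kinesin this is only a suspicion, and I can't predict its direction, but your twofold difference could belong to the protocol.

So give your first sessions to ramps. Hold the trap still and sweep the stage at a nominal 5–6 pN/s, for example 90 nm/s at 0.06 pN/nm. Keep attachments that begin at zero force, and fit the last 200 ms before each rupture for the actual loading rate r(F). Calculate the release rate k(F) = r(F)p(F)/S(F), where p is the rupture-force density and S is the surviving fraction. Bootstrap these pilot data to estimate how many events you need, and book time for jumps only if both methods agree in each direction on the same preparation.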